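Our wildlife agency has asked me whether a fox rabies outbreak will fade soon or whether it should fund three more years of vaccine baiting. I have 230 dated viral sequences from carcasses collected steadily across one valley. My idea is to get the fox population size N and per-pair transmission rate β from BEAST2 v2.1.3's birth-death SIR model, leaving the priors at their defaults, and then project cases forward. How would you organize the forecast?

Your forecast hinges on how many susceptible foxes remain. Your fit could give about five times too many foxes and a β about ten times too low, distorting when cases decline. I would keep its removal and sampling rates, but check N and β with tree-kernel approximate Bayesian computation, which is usually stronger on these and weaker on those rates.

First, root and date a maximum-likelihood tree. For every proposal, simulate ten trees randomly trimmed to 230 tips. Ladderize everything and divide each tree's branches by their mean length.

Next, get K by adding Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) over observed and simulated internal-node pairs, using zero for tips or mismatched children. Here d² adds the squared child-branch differences. Average K(A,B)/√[K(A,A)K(B,B)] to get k.

Then take 10,000 symmetric steps under flat priors, with acceptance probability min(1, exp[2(k_new − k_old)/τ]) and τ = 0.01 + 0.01·exp(−0.0025t) at step t.

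Finally, forecast from both fits. Labs disagree about this bias, so rehearse both pipelines on simulated outbreak alignments before advising the agency. Mention that fox territories may violate homogeneous mixing.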